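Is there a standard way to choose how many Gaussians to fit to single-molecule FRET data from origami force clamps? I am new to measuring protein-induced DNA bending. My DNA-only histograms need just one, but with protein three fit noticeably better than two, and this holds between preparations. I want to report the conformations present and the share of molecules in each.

These histograms can contain an intermediate population that needs both protein and carrier but is not a bending state. Fit quality, repeatability and clean DNA-only data therefore cannot tell you how many conformations exist.

The key test is your labelled DNA plus protein with no origami. Run it alongside a protein-free duplex, using the same buffer, concentrations and burst filters, and assign the unbent and bent peaks from these. Never judge by efficiency alone, as real complexes can sit mid-range.

Next compare origami samples across sequences, proteins and forces, including one with its spring cut. Extra density found throughout that series but never on the duplex counts as background. Keep your third Gaussian, but freeze its area at a value estimated from normalised histograms with clearly separated outer peaks. The bent share is A_bent/(A_bent + A_unbent). Check the residuals, try other plausible frozen values, and disclose the component.

Density that shows up on the duplex, or responds systematically to force or factors, should stay free while you consider dye effects, an intermediate or rapid exchange. The background's origin is unknown, so verify it on your own construct.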